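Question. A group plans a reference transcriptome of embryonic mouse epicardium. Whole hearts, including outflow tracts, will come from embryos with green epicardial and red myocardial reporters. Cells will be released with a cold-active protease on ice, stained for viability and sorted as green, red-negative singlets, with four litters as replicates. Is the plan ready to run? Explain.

Model answer. The familiar worry, that warm digestion induces stress genes, is largely met by working on ice.

The weaker point is that candidates are discarded on one fixed criterion without being identified. When a rule is drawn from typical members, its mistakes can fall together on one atypical group. In apples, a DNA-match cutoff that suits most mothers rejects the true clones of certain trees, which inexplicably match even themselves poorly.

Here the rule is absence of red, and the group at risk could be anatomical. In four-day zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, some ventricular epicardial cells are weakly red, so this gate depletes them and probably over-represents the outflow tract. Whether mice behave similarly is unknown, but if so, the reference would be regionally skewed while looking pure.

The group should therefore locate double-positive cells before excluding them. They should inspect red intensity across all live green singlets against single-colour controls, then image intact, stage-matched hearts and count by region in individual confocal sections. If epicardium lacks red signal, the plan stands. If some is dimly red, they should collect it too, checking for doublets by comparing sarcomeric transcripts with sorted cardiomyocytes.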